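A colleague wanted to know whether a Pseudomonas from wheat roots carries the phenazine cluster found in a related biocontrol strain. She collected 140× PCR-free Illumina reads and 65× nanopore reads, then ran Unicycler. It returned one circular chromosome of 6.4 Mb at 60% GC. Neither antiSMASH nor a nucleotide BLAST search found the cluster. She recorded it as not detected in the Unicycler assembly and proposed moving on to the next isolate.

Assemblies like hers come from a short-read graph that long reads then resolve. At extreme GC, Illumina coverage can fail across whole clusters, so a negative search calls for a separate long-read assembly, polished as needed and compared by nucleotide alignment. This chromosome is 60% GC, where Illumina libraries ordinarily represent the genome well. Her workflow and wording are appropriate, and she should move on. Experience with hybrids does vary among labs, but the usual glance at her read-depth plot is a sufficient check for this screen.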